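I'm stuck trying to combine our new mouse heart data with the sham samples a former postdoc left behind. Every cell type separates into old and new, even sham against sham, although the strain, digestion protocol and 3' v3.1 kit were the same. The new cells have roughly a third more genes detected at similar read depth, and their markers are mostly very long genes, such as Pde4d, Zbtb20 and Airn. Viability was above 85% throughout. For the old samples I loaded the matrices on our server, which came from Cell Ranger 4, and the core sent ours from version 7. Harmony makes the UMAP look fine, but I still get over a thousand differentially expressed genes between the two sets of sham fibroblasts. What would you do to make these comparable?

I'd rerun both sets from FASTQs with the same Cell Ranger version, reference and intron setting. Version 7 counts intronic reads by default, whereas version 4 counted only exonic reads with a standard reference. That raises genes detected and particularly inflates long, intron-rich transcripts like Pde4d, Zbtb20 and Airn. Harmony only adjusts the embedding, so your differential expression still uses the mismatched counts.

1. Check the web summaries or run logs for the reference and intron setting. For a quick test, rerun one new sham with --include-introns=false. The extra genes and long-gene markers should largely disappear.

2. Find the old FASTQs, asking the core or checking GEO/SRA if necessary. If only the Cell Ranger BAMs survive, 10x's bamtofastq will regenerate them.

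3. Process everything identically. I'd use version 7 with introns included for the extra sensitivity, and ask the core for its exact reference and command so that only the old samples need rerunning.

4. If only the old matrices remain, recount your new samples without introns against the old reference, ideally in version 4. Dropping long genes or regressing on genes detected won't do, because the intronic contribution varies by gene and cell type.

5. Redo QC, ambient RNA correction and normalization from the new counts. Revisit your cutoffs, since including introns lowers mitochondrial percentages, and see whether the shams overlap before applying Harmony.

6. Repeat the fibroblast comparison using counts summed per mouse in edgeR or DESeq2. Tests that treat cells as replicates can return hundreds of genes even between equivalent animals.

Expect some remaining differences from operator and day, often in dissociation genes such as Fos, Jun and heat shock genes. Include batch in the final model, which works because you have shams in both sets. If all your treated mice are in the new batch, their concurrent shams should carry the main comparison, with the old ones as supporting evidence.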